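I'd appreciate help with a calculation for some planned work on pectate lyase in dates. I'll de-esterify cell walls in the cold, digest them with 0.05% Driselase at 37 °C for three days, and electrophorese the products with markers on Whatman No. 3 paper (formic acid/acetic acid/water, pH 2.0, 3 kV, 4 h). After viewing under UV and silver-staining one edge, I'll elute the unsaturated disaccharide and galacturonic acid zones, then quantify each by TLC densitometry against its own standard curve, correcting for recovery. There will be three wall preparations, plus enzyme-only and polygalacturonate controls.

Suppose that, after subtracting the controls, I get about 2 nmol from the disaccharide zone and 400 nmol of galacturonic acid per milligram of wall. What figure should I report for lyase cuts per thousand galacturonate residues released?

If this figure proved wrong despite clean controls, I would first suspect de-esterification. Alkali can split methyl-esterified pectin by β-elimination, producing the same unsaturated ends as a lyase, and neither enzyme alone nor unesterified polygalacturonate would reveal that. In the cold, however, saponification greatly outruns elimination and removes the susceptible esters. Chemical cleavage would have to reach one bond in 400 to explain half the signal. I think that unlikely with mild, cold treatment, although processing esterified pectin alongside would measure it.

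I would next suspect another wall-derived acid in the disaccharide zone, also absent from those controls. But the unsaturated residue is unusually acidic, so at pH 2.0 the disaccharide runs well ahead of ordinary uronic acids, and TLC separates it again before quantification. Substantial inflation seems unlikely.

That leaves the counting. Each cut creates one unsaturated end, which Driselase releases as one disaccharide containing two galacturonate-derived residues. The total released is therefore 400 + (2 × 2) = 404 nmol per milligram, and 1,000 × 2/404 is 4.95.

I would report about 5 lyase cuts per thousand galacturonate residues released, or roughly one per 200.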